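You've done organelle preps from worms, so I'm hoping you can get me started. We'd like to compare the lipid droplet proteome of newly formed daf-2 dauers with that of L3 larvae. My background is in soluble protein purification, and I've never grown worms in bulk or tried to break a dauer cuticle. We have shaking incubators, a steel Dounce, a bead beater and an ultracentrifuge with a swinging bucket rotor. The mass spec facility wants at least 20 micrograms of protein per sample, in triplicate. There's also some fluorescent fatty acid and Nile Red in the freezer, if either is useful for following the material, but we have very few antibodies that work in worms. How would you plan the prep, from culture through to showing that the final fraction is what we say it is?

I'd float droplets from Dounce homogenates, piloting the yield first because droplets carry little protein.

- Grow synchronised L1s in S medium with concentrated E. coli, at about five worms per microlitre. Start with roughly a million per sample, in three independent cultures.
- Raise daf-2 at 25°C for about 48 hours for newly formed dauers, allowing longer if liquid cultures lag, and at 15°C for L3s. Wild-type L3s at 25°C help control for temperature.
- Clean worms by flotation on 30% sucrose, and check an aliquot of dauers for 1% SDS resistance.
- Dounce on ice in 25 mM Tricine, pH 7.6, 250 mM sucrose and protease inhibitors, without detergent. Monitor breakage microscopically. Use brief bead beating only if necessary, treating both stages alike, since it damages droplets.
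- Clear at 1,000 g for ten minutes, overlay with sucrose-free buffer, and spin at about 100,000 g for an hour. Collect the white top layer and refloat three times.
- Delipidate with cold acetone, dissolve in SDS, and measure protein by BCA.

Stain an aliquot with Nile Red, expecting bright spheres with little debris. If your fatty acid is C1-BODIPY-C12, feed it from L1 to track the dauer pilot: in newly formed daf-2 dauers it mainly labels droplets, so check that the bright spheres float. Don't rely on it for L3s, where gut granules may dominate the signal.

For purity, mass spectrometry can replace antibodies. Submit matched input lysates and look for enrichment of DHS-3 and PLIN-1 (MDT-28), with depletion of mitochondrial, ER and cytosolic markers. Confirm key new hits by fluorescent tagging.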